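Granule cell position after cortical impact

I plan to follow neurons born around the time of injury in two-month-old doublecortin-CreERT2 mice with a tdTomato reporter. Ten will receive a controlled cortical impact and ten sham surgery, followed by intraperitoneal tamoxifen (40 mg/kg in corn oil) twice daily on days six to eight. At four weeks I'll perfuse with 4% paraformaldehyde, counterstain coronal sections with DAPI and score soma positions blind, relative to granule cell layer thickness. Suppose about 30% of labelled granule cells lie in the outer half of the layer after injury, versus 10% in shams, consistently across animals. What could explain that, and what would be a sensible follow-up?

Your comparison assumes that tamoxifen labels equivalent cells in both groups, so I would examine that first. Lingering drug could add some younger neurons, but it should extend labelling by only a few days, against a doublecortin window already two to three weeks wide. Leak is usually small beside induced labelling, and a few injured and sham mice given oil alone would confirm that. Younger cells also tend to lie near the subgranular zone, so they are an unlikely source of a threefold excess in the outer half.

Injury could still change who gets labelled. It kills some existing immature neurons and stimulates new births, and it might induce doublecortin in older cells that already sit further out. The age shift probably can't produce your result, because adult-born cells of all these ages normally stay mostly in the inner layer. Re-expression would have to supply roughly a fifth of the labelled cells even if all lay in the outer half. That seems unlikely, and birthdating would test it.

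The ruler could also differ, since injury can thin or disperse the layer. Uniform changes cancel in your relative measure. Selective loss of outer cells would not, but moving that many somata across the midpoint should require obvious thinning in DAPI, so record absolute thickness and distance from the hilar border too.

The likeliest explanation is that injury makes immature neurons migrate further outward, perhaps through altered reelin or GABA signalling, a disturbed radial glial scaffold or seizure activity. I would follow up with EdU or BrdU pulses before or after injury in separate cohorts, sampling at about two, four and eight weeks with Prox1 staining and absolute counts. That would show which birth cohort moves and help separate migration from selective survival. Then compare dendrites and synaptic inputs in outer and inner tdTomato cells to see whether the displaced neurons integrate normally.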